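A measurement that responds to several things will exaggerate whichever one you name it after, unless your blank captures the rest. Follow a polymer's biodegradation by the carbon leaving solution, and you can credit microbes with far more than they ate, probably because fragments also cling to sludge and glass.

Or follow a ligand leaving a chip crowded with enzymes that can assemble and cleave it. Binding looks too weak, probably because you count destruction as letting go. The chemistry differs, but the accounting error is shared.

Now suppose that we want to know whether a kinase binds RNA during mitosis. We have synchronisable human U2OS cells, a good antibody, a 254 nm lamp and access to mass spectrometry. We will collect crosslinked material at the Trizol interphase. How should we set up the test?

Again there are two ways into one reading, and ignoring either inflates the other. Kinase can arrive attached to RNA, or arrive free, our counterpart of clinging fragments and cleaved ligand. And here is something you simply have to know: crosslinked complexes increase the recovery of free protein. Extract an unirradiated control on its own, and an innocent kinase can look convincingly enriched.

So label two mitotic populations with different isotopes, irradiate one, and pool them equally before extraction. Free kinase now contributes equally to both labels. If enrichment survives, blot equal aliquots with and without RNase. Claim binding only if removing the RNA returns slowed kinase to its normal position, strengthening that band.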